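Anyone making protein in yeast extract would naturally assume that two fuels are best compared in the same desalted preparation. Yet desalting favours creatine phosphate over fructose bisphosphate, probably by stripping out small molecules needed to metabolise the latter. Leave the extract crude and the order can flip.

Enzyme hunters make a similar assumption when they test new RNA polymerases in the established enzyme's slightly alkaline buffer. Those that prefer slight acidity make little RNA and get discarded. In both stories, the supposedly neutral background has taken sides.

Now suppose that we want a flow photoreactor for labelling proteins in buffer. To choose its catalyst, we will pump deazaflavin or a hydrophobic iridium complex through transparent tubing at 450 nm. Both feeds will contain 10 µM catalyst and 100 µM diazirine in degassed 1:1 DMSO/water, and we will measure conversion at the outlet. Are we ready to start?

Ask yourselves whom the common background serves, because a candidate kept outside its working range will look weaker than it is. Our feed solvent serves iridium, as desalting served creatine phosphate. Deazaflavin risks the fate of the acid-loving enzyme.

There is a difference, though: nothing is missing, and adjusting acidity isn't the remedy. Illuminated deazaflavin oxidises DMSO to dimethyl sulfone, and doing so accelerates its own destruction. In vials, that makes it look less active. In tubing, with different light exposure, we should suspect a penalty and measure its size.

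So add a deazaflavin feed in PBS. For each 10 mL, use 9.8 mL buffer and 100 µL each of 10 mM diazirine and 1 mM catalyst in DMSO, giving only 2%. Compare feeds at residence times short enough to leave some diazirine, check outlet absorption for catalyst loss, and rate deazaflavin on the buffered feed.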